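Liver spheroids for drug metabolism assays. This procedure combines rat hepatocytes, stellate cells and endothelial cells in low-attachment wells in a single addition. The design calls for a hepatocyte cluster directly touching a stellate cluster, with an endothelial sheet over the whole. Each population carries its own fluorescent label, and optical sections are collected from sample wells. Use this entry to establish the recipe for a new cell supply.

1. Compare contact angles for all three unlike pairs after an hour as doublets. Higher angles indicate probably stronger adhesion, and the order cannot be assumed.
2. Check whether endothelial cells bind either inner population more strongly than those two bind each other. If so, a plentiful coat may wrap that population alone and block the junction you need.
3. In that case, keep endothelial cells too few to cover the favoured cluster during sorting. Test a twofold dilution series with both other inputs constant, since number alone can switch the arrangement.
4. Image all labels on days 1 and 3. Early gaps can be useful because they admit the second partner. Early complete wrapping may become permanent as movement slows.
5. Keep a dose with hepatocyte–stellate contact and eventual coverage of both. Scoring only an intact sheet would hide exclusion.
6. Redo the series if cluster or cell size changes, as this alters the contested area.

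This reasoning comes from limited work on mouse embryo models, with mixed results across labs. Confirm both the effect and its timing in your liver cells.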